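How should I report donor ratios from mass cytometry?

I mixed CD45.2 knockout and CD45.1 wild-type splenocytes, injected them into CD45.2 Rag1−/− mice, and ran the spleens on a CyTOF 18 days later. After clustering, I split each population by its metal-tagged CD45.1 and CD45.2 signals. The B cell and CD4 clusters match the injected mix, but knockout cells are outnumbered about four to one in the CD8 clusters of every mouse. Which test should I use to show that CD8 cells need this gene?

**Best answer**

No test on these mice alone can show that. In such hosts, wild-type CD45.1 CD8 cells can beat wild-type CD45.2 CD8 cells two- to tenfold while CD4 and B cells stay level. The skew arises in the animal, so a CyTOF records it just as a flow cytometer would, mouse after mouse.

Repeat the transfer with an added group receiving CD45.2 wild-type littermate cells against the same CD45.1 competitors. Match hosts, sex, dose and harvest day. Merge your clusters into lineages, and calculate for each lineage in each mouse:

L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)]

Report mean knockout L minus mean control L with a confidence interval, blocking by experiment. This assumes that marker and gene effects multiply. Confirm any difference by swapping markers.

Don't borrow a correction factor. The bias varies, and the evidence for it is narrow, so your own controls must supply the number. For now, describe the CD8 skew as confounded with congenic background and the other lineages as showing no detectable effect.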